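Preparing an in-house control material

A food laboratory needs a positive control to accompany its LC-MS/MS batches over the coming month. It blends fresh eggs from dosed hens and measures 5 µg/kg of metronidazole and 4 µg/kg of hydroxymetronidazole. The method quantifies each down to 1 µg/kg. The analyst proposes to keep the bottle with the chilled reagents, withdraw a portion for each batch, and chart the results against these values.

A residue chemist would notice the chilled bottle at once. Over a month at 4 °C, egg can lose some 60% of its metronidazole and 75% of its hydroxymetronidazole. The chart would drift downward even with a perfect assay, and internal standards added at extraction could not compensate.

Divide the blend into single-use tubes on the day it is assayed and freeze them at −20 °C, where both compounds hold for a month. Thaw one per batch.

If chilling is the only option, multiply the starting values by 0.40 and 0.25 respectively, giving 2 and 1 µg/kg at the month's end. The metabolite would sit at the quantification limit, calling for solid-phase extraction with concentration and validated, matrix-matched calibration from below 1 to above 5 µg/kg. Even then, the blend could not provide a fixed target.

Evidence for these factors is limited, so they should never correct a result. Establish actual retention early by assaying replicate tubes against fresh standards and dividing by the initial value. Repeat this before extending frozen storage beyond a month.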